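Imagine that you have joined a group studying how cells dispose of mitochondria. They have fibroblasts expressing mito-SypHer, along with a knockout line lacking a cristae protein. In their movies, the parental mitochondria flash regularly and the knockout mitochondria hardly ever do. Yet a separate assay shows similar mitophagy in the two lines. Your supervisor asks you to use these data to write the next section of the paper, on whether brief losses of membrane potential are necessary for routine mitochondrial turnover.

It is tempting to write that the events are gone, turnover continues, and so the events are dispensable. But which events are gone? SypHer watches pH. Each flash is the matrix turning alkaline in response to a depolarization, and a mutation can silence that response while the voltage drops as often as ever. Your knockout may never have tested the hypothesis.

So go back to the microscope and add 20 nM TMRM. Would a separate dish do? It would not tell you which drops produce flashes. Record both probes in the same cells at once, SypHer at 488 nanometers and TMRM at 561, at least every second, at 37 degrees.

Now comes the part to remember: let TMRM define the events. Find every sharp, reversible dip beyond baseline noise, treating a region that dips in unison as one event. Only then look at SypHer. Did the mitochondrion stay in focus? Did it brighten above noise, starting within about a frame? If so, call the event coupled, even if the potential recovers later than the pH.

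Give each cell two numbers, its depolarizations per minute and the fraction that were coupled. With no depolarizations, the first is zero and the second undefined. Aim for 60 to 200 events per line from at least three experiments.

Experience across laboratories is mixed, so test whether your untreated parental cells couple about nine times in ten or more. Make sure both lines are healthy, well stained, and able to show a SypHer response. Restore the missing protein and measure both numbers again, bearing in mind that rescue can be incomplete.

Now you can write. If depolarizations really have almost vanished, continued mitophagy suggests that their normal frequency is unnecessary. If they persist and only coupling has collapsed, your result concerns the detectable pH response, and your supervisor's question remains open.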